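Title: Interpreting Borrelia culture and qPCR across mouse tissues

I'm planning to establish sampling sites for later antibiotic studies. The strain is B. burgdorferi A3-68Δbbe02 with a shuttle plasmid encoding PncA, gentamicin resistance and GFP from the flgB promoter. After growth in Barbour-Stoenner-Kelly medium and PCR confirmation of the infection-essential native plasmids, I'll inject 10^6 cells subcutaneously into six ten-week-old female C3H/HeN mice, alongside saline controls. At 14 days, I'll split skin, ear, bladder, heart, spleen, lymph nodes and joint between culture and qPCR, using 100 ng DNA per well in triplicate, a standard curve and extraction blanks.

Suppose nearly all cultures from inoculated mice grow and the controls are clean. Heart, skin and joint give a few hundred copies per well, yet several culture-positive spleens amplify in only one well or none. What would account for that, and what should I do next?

Those spleens most likely contain live spirochaetes at a burden near or below the qPCR detection limit. Record them as culture-positive, with DNA either undetected or detected below the quantification limit, and use heart, skin and joint as your quantitative sites.

The two assays sample very different amounts of tissue. At roughly 6 pg of DNA per mouse cell, 100 ng represents about 17,000 cells. Half a spleen contains tens of millions, so culture samples a few thousand times more material than one well, and a handful of viable organisms can turn it positive. B. burgdorferi also favours collagen-rich tissues, while the spleen clears bacteria and is packed with nucleated cells whose DNA dilutes the target.

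At such low concentrations, chance determines which wells receive a template. With an average of 0.3 copies per well, only about a quarter of wells contain any, so one or no positives in a triplicate is the usual outcome. Clean controls and extraction blanks argue against contamination as the source of the occasional signal.

Spleen is rich in haem, which can inhibit PCR if it survives extraction. It would take severe inhibition to hide hundreds of copies, and low burden already explains the pattern. You can confirm this on one plate by spiking about 100 target copies into the spleen extracts and into buffer. Similar Cq values would exclude meaningful inhibition. On the same run, dilute your standard into 100 ng of uninfected mouse DNA to establish detection and quantification limits.

For the antibiotic studies, normalise heart, skin and joint counts to a single-copy mouse gene. A few hundred copies per well gives you roughly one to two logs of measurable decline, whereas spleen offers essentially none. Keep culture alongside qPCR, because DNA can persist after the bacteria have been killed.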